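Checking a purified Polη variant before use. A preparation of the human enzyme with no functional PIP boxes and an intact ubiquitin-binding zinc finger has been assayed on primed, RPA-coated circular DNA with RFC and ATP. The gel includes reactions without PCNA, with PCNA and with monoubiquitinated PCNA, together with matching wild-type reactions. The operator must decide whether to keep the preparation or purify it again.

Loading a clamp changes the DNA substrate, apparently making the primer end less accessible to this variant. Its zinc finger cannot provide stimulation without a PIP box, so demanding unchanged or partly restored activity rejects sound protein.

Measure the fraction extended beyond a set length, and divide each clamp value by the no-PCNA value. Keep the preparation if basal activity matches a reference, both ratios are below one and wild type is stimulated. For equal lanes, check loading and saturation. For stimulation, suspect contamination or a mix-up. Evidence is limited, so establish tolerances with verified replicates.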